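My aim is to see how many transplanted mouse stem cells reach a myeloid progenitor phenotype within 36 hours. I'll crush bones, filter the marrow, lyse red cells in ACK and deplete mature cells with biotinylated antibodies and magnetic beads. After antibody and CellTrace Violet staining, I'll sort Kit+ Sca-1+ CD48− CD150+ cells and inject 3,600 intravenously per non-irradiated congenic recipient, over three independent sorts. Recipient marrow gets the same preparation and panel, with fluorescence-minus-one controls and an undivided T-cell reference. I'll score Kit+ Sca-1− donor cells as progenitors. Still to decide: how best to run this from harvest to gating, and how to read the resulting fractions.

Your stem cell is crushed out of its niche, spends a few minutes in ACK, waits in the cold with antibodies, warms briefly for dye loading and passes through a nozzle. Could that strip Sca-1 and mimic differentiation? You use no digestive enzymes, cold slows membrane turnover, and the cell must still be Sca-1-bright to be sorted. It then has 36 hours in the mouse to renew its surface. At harvest, it goes through the same treatment as the host stem cells beside it. Handling would have to cut its signal by roughly tenfold to move it well into the negative gate, and a harvest effect that large would also collapse the host Kit+ Sca-1+ population. That is unlikely, and easy to see.

The cell also carries its sorting antibodies into the recipient, where they could block restaining. Much of that antibody should turn over, and if you use the same clone and fluorochrome both times, whatever remains still reports Sca-1.

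The larger practical limit is that most injected cells never reach your tube. Recovery of roughly one to a few percent means tens of cells to perhaps a hundred or so per mouse, so collect the leg bones, pelvis and spine and acquire the whole sample.

I would go ahead as planned. Keep cells cold except for dye loading, keep ACK brief, inject promptly and reanalyse a sorted aliquot for purity and starting Sca-1 level. Label the T cells under matching conditions. Gate live singlets, congenic donor cells and lineage-negative cells, then set Kit and Sca-1 boundaries using your fluorescence-minus-one controls and the host populations. Report Kit+ Sca-1− cells as counts and as a fraction of recovered donor cells for each sort, split by division status. A fraction well above the post-sort impurity indicates acquisition of a progenitor phenotype after transplantation. It describes the cells recovered from marrow, and functional commitment would need a colony or transplant assay.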